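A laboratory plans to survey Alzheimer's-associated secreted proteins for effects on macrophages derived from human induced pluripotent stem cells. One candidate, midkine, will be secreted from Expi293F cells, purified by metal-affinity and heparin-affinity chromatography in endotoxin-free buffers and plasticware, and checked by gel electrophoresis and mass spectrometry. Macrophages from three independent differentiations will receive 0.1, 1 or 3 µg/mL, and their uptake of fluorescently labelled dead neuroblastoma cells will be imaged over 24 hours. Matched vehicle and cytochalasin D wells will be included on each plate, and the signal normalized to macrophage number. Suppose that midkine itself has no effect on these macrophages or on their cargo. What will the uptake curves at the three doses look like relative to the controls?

With midkine itself inactive, any separation between the curves would have to come from something accompanying it. I think first of endotoxin, because macrophages respond to very small amounts and can change their uptake over 24 hours. At the top dose, reaching roughly 0.1 ng/mL would take about 30 ng per milligram of protein. That is easily reached with protein made in E. coli, but this midkine comes from human cells and is handled in endotoxin-free buffers and plasticware. Gels and routine mass spectrometry would miss endotoxin, so a lot test is sensible, but I see no substantial source here.

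Could a host-cell factor come along instead? Metal-affinity preparations from mammalian medium can carry traces of active proteins such as TGF-beta, and some of these also bind heparin. A contaminant would need to survive both columns, be present in active form at a sufficient concentration, and appreciably alter dead-cell uptake within a day. Purity checks cannot strictly exclude that, but two purification steps and a top dose of only 3 µg/mL make it an unlikely main outcome.

I also consider the salt used to elute midkine from heparin. It should be greatly diluted or exchanged before reaching the cells, and the matched vehicle contains whatever remains, so it should not separate the groups.

I therefore expect the curves at 0.1, 1 and 3 µg/mL to overlap the vehicle curve within ordinary variation, with no consistent dose ordering. Signal per macrophage should rise over the first hours and then slow or level off as cargo is consumed and processed. The three differentiations may differ in absolute uptake, but each should track its own vehicle. Cytochalasin D wells should stay much lower, near background, because engulfment requires actin polymerization.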